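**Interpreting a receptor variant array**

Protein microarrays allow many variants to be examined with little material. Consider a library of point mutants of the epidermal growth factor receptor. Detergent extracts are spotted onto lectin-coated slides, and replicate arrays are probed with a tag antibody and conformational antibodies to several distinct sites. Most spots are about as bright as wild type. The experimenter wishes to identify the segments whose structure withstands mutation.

Antibody binding reflects how an antigen is presented as well as how it is folded. An array presents solubilized molecules that a lectin has retained, whereas stained cells present membrane-associated protein. A segment with few apparent folding defects in an extract can have several times as many in cells. Bright spots alone therefore cannot demonstrate tolerance.

The remedy is to examine the same library, especially its bright members, by flow cytometry after fixation and permeabilization. Work within each assay's linear range. Subtract mock signal and express each result as a percentage of similarly corrected wild type. Omit variants with less than about 40% expression. In either format, suspect global misfolding when the entire conformational panel falls below 50%.

Tabulate replicated calls segment by segment, distinguishing variants that pass twice, fail twice, or change with format. Investigate the last group through surface delivery or signaling, remembering that lost function does not prove a lost fold.

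How often large discrepancies occur is poorly known, and many regions may show none. Each protein needs its own comparison.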